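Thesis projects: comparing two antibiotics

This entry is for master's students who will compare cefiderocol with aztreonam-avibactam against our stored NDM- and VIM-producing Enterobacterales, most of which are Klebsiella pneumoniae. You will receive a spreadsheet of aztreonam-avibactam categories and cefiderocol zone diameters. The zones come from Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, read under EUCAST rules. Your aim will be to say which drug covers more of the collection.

With these materials, about three quarters of isolates below cefiderocol's area of technical uncertainty (ATU) are susceptible by commercial microdilution, so the testing method could decide your ranking.

1. Select every resistant and ATU result, since retesting only the ATU leaves much of the discrepancy.
2. Run iron-depleted broth microdilution on them, because some will be resistant by both methods. Use the current EUCAST limit (susceptible at ≤2 mg/L).
3. Divide clearly disc-susceptible plus MIC-susceptible isolates by all isolates tested, so that none is omitted. Compare this rate with aztreonam-avibactam's, naming the methods.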